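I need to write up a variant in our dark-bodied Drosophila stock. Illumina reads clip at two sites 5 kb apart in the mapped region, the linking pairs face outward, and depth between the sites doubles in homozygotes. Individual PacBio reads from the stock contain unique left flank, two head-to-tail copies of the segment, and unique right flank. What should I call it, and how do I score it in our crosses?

Such data arise when a segment is repeated in tandem. Reads crossing from the end of one copy into the start of the next cannot align continuously to a single-copy reference, so they clip at its boundaries, while pairs straddling the join face outward.

Clipping can also appear at an untouched locus, when DNA unrepresented in the reference gets aligned to a lookalike repeat. That would matter if short reads were your only evidence of position. Your PacBio molecules contain the complete allele with both unique flanks, so go ahead and call a 5 kb tandem duplication.

Take the boundaries and the central join from the long-read consensus, and annotate the genes and regulatory elements included. To score crosses, use outward-facing primers near the segment's ends, which give a short product across the join, and include a control amplicon. This detects carriers. Distinguish heterozygotes from homozygotes by depth or digital PCR, expecting three and four copies at an autosomal locus, against two in wild type. Finally, check cosegregation with body colour.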